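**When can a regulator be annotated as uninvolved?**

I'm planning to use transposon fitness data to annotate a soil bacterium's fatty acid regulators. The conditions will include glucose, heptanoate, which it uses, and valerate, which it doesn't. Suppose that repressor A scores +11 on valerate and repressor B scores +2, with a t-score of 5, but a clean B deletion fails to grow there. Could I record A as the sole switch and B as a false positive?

**Best answer**

Both labels would rest on removing one barrier at a time from a process that starts out blocked. If there are two barriers, lifting one may achieve nothing visible. Lifting the other may allow a trickle, which looks immense beside competitors that have stopped altogether.

So A's score needn't mean that its loss opens the whole valerate pathway, and B's flat growth curve needn't mean that it has no role. Your annotation could erase a real regulator. Repressors can pair up this way, probably by governing different reactions, though support is limited to one pair in another bacterium and says nothing about how often.

Leave both entries provisional. Check whether B scores strongly on heptanoate but not glucose, and whether neighbouring catabolic genes score negatively on heptanoate. With that support, put the double deletion on the same construction list as the singles, regardless of how B does alone. Grow all three and the wild type on both acids in replicate. If the double clearly outgrows the A deletion on valerate, record that both genes restrict its use, with their direct targets unconfirmed.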